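Any step that copies or captures a mixture can recover some sequences poorly, making plentiful members seem rare. Deeper sampling then measures the same distortion more precisely.

In a lizard carrying two blood parasites, for example, PCR primers meant for Hepatozoon can preferentially copy its relative Schellackia. The resulting sequence looks clean, and Hepatozoon goes unrecorded until a more specific test finds it.

In bacteria of extreme GC content, assemblies built first from short reads can omit entire gene clusters, possibly through library bias or repeat collapse. Mean coverage still looks excellent. Both summaries conceal what was missed.

**Worked case**

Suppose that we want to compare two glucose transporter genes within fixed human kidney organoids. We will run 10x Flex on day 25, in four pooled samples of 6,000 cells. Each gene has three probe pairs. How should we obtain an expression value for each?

Probe recognition is the selective step here, and the gene total is the reassuring summary. The transporter with fewer productive probes will look too low. The resemblance is one of pattern, since explanations such as unequal hybridisation or ligation remain untested.

Flex probes for one gene can differ more than a hundredfold, so begin with their individual means across real cells, zeros included. Imagine means of 6, 0.04 and 0.02 for one transporter, and 6, 6 and 6 for the other. Sums suggest a threefold gap. Now discard probes below a fifth of their gene's best and average those retained: both genes give 6. This doesn't prove equal abundance, but shows that the gap depends on probe handling. Calculate the retained-probe average per cell, normalise, and report it beside the default sum.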